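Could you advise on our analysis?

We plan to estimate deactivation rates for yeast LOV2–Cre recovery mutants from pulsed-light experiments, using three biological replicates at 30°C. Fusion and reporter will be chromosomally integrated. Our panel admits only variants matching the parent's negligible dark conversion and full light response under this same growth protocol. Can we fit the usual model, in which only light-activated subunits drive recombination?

Plasmid loss often caps conversion, but integration removes that concern.

What catches my eye is the use of mutations to adjust a single property, since shared structure can make others change too. Recovery mutations can leave a LOV2 fusion active in darkness, and a light-only model would then credit that conversion to illumination. Experience varies between labs, so this needs checking for each fusion. Your admission rule is that check: any variant with a damaged switch is already excluded.

Go ahead with the usual model. Fit the deactivation rate and maximum recombination rate separately for each variant, and report deactivation relative to the parent, since absolute values depend on how many active subunits you assume are needed. Those ratios describe your fusions, and may be much closer to one than the ratios for isolated domains.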